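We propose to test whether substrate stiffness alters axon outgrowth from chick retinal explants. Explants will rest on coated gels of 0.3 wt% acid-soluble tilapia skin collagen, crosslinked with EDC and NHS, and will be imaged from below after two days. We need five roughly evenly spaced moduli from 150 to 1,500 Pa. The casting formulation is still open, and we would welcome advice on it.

The design asks one reaction to deliver evenly spaced values across a tenfold range. Stock recipes are seldom chosen for that purpose. They may make a satisfactory material while giving poor control over it, and doses outside the responsive range give either failures or near duplicates.

The stock choice here would be an NHS:EDC ratio of 0.5 to 1, at which this collagen stops stiffening linearly with EDC. No mechanism has been established. Supposedly distinct substrates could lie close together, making the axons seem indifferent to stiffness. Dropping NHS is no solution, as 100 mM EDC alone reaches only about 500 Pa.

Please specify a molar ratio of 0.1, with EDC at 22, 37, 53, 77 and 100 mM. Expect approximately 145, 490, 825, 1,160 and 1,490 Pa, the middle three being interpolated estimates. There is little to gain outside these limits, since 10 mM gives an unstable gel and higher doses plateau near 1,650 Pa. State that the collagen will be kept at pH 3 and mixed with the reagents on ice, at constant NaCl. No neutralizing buffer should be added, because fibrils would cloud your images. Set overnight at 25 °C and give six 40-minute PBS washes. Before dissecting any tissue, confirm the curve for your lot by rheometry at 22, 50 and 100 mM.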